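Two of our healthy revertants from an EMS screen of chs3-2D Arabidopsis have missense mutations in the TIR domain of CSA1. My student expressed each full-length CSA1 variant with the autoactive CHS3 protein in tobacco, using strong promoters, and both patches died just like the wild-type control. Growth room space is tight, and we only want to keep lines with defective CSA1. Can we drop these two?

Keep both for now, because overexpressing the complete pair can mask a real TIR defect. Find a wild-type CSA1 TIR fragment that spans both sites and dependably kills tobacco tissue by itself. Introduce each mutation and infiltrate without CHS3, using the unmutated fragment and GFP as same-leaf controls. Check fragment and full-length protein levels before necrosis develops. Consistently weaker death in either format, with normal accumulation, means impairment, whatever the other format shows. Confirm by genetics that the change causes suppression, and rely on genetics if no fragment is autoactive.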